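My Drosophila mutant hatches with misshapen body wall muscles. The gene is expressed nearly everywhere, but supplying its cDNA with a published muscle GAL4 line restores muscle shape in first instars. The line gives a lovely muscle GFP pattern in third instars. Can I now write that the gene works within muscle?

You need to see the embryos first, because that is when these muscles form. Cross your exact GAL4 stock to a reporter and image whole embryos throughout muscle development. Transient expression in tendon cells, for example, could explain the rescue, and extra UAS insertions would not exclude it.

If other cells light up, screen for a cleaner driver, check that it starts early enough, and repeat. Confirm by muscle-specific depletion, verifying that neighbors retain the protein. Meanwhile, write "consistent with action in muscle."

C. elegans offers a useful parallel. The supposedly excretory-specific pgp-12 and glt-3 promoters also label other embryonic tissues, so pgp-12 rescue at hatching cannot establish autonomy, although no false rescue has been demonstrated. The remedy there is the cleaner T28H11.8 promoter or ZF1/ZIF-1 depletion. That degron requires a tag-only, no-driver control, because native ZIF-1 degrades tagged proteins in early somatic cells, plus zif-1(gk117) if the protein is needed then. Likewise, test any fly tag and driver separately.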